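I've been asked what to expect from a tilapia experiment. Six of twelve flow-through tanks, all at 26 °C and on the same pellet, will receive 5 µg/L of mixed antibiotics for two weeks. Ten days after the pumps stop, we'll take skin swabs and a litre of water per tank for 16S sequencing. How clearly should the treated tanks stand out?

I keep returning to those ten days. We remove a stimulus, let the system run, and look only once. Wherever material is being replaced, a response can be gone before anyone measures it. Monkey blood cells show this: if their secretion of interferon is blocked late, staining misses whatever has already escaped, and a species with a brief response looks unresponsive.

Here the inflow probably carries off both drugs and suspended bacteria, while attached bacteria stay with the fish. So I suspect the swabs may separate the groups while the water barely does, and we'd wrongly report that the water was never affected.

Limited evidence from carp says that water can resemble controls within a week of washout, with skin still altered, and that a low dose can take two weeks to show in water at all. Warm tilapia tanks may keep a different schedule, so I'll ask for water before dosing and on the last exposure day too. On each date I'll compare treated tanks with that day's controls, using Bray–Curtis dissimilarities at equal read depth and permuting whole tanks. If I'm right, the gap should be wide at the end of dosing and narrower afterwards. I'll call the late water disturbed only if it still diverges, whatever the swabs say.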